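A dye-leakage assay is meant to tell us whether particles damage a membrane. We fill lipid vesicles with dye, and add salt outside to balance the osmotic pressure. But citrate-coated gold particles that release dye in saline release hardly any in sucrose, possibly because salt changes membrane stiffness or particle clustering.

An enzyme assay is meant to tell us how good a catalyst is. But KPC-2, which breaks down antibiotics, underperforms in the usual phosphate buffer, because all that phosphate competes with its substrate. In each assay, one of the commonest substances in the tube is helping to set the reading.

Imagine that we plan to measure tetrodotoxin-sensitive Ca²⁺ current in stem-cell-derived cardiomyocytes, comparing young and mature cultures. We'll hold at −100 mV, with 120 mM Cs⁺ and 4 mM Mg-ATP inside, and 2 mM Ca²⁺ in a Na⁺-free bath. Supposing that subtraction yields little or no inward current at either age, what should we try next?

Start by asking what is abundant and taken for granted, since high concentration gives weight to otherwise trivial effects. Where those assays had salt and phosphate, we have caesium. Its mechanism is its own: it carries a small outward current through Na⁺ channels. Tetrodotoxin blocks that as well, so our subtraction gives Ca²⁺ influx minus Cs⁺ efflux.

In cells from the mouse ventricular apex, the efflux wins, and the Ca²⁺ current disappears from view. Whether that happens in our cultures needs testing, but we could be about to abandon perfectly useful cells.

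So change the internal cation next. Potassium won't help, because it also permeates. Use impermeant N-methyl-D-glucamine at 150 mM, with 4 mM Mg-ATP and 5 mM EGTA, brought to pH 7.3 with HCl. Repeat the subtraction at both ages with at least 10 µM tetrodotoxin. If Cs⁺ was hiding the current, an inward signal should emerge, resist 100 µM Ni²⁺, and vanish when we hold at −50 mV.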